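A filter count is supposed to tell us how many diatoms house the symbiont Richelia. You look for orange filaments. But in certain blooms the symbiont fluoresces red, nobody knows why, and it vanishes against its host's chloroplasts. Counting more filters only repeats the mistake.

Antithrombin staining is supposed to report 3-O-sulfate on the cell-surface sugar heparan sulfate. It responds to just a few settings of that group, so staining can disappear while most of the sulfate stays. Both measurements can be reproducible and still omit whole classes of their target.

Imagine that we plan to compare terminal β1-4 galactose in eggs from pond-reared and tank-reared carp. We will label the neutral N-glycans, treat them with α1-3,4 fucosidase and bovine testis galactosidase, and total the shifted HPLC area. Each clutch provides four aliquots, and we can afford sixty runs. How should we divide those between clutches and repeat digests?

Before dividing anything, observe that every replicate uses the same selective detector. Replication reduces scatter, but cannot recover a form that never registers. Cleavage here is our orange glow or antithrombin stain. If some galactose escapes it, totals will be low, and a change in form between pond and tank could pass for a change in amount.

We have grounds for suspicion. In the related zebrafish, egg glycans can terminate in galactose linked β1-4 to galactose. That ending resists the bovine enzyme and protects the antenna's fucose, so an unmoved peak isn't a negative, whatever ordinary controls do.

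For carp, find out first. Send a pool from each group for LC-MS, flag hexoses beyond three core mannoses and one galactose per antenna, and examine resistant peaks by MS/MS. Confirm suspected caps against authentic standards and include them in the total. Then spend the remaining runs mainly on independent clutches, reporting unresolved area separately.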